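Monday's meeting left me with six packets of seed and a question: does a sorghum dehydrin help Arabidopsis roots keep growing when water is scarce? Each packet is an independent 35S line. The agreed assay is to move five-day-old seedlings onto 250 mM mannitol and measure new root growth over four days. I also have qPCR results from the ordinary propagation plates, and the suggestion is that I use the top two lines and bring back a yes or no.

A quick "no" from those two lines could condemn a gene whose transcript was barely present during the test. Even with 35S, transcription or message survival may change under stress. The evidence for this hiding tolerance is narrow, just one gene under salt, so I must find out for myself on mannitol.

My first experiment will therefore include all six lines plus wild type, transferred on day five to either 250 mM mannitol or fresh control plates. Two days later I'll collect three separate root pools for every combination.

For each sample, transgene Ct minus the average Ct of references unaffected by mannitol gives ΔCt. I'll order the lines by their mannitol values, smallest first, and let that order replace the old one. The fraction of expression kept is 2^−(mannitol ΔCt − control ΔCt), which belongs next to each root measurement, with its replicate variation.

Should independent lines all lose transcript, unimproved roots would leave the question open. I would then test an unrelated reporter with the same promoter and terminator to see whether the loss depends on my coding sequence.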